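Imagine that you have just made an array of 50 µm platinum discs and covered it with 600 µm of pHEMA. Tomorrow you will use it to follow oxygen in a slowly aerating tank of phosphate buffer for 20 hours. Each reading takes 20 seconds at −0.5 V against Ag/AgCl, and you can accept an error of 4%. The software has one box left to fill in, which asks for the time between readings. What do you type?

Decide first how many pulses the sensor can afford over the entire run. With this coating, taking readings frequently can make the current grow, and you would mistake that growth for oxygen entering the tank.

Most of you probably estimated how long oxygen takes to diffuse back and chose about 2 minutes. Replenishment does not guarantee a stable sensor, though. At that pace, expect a false gain of around two-thirds in a day, compared with a few percent for hourly readings. Reactive products of oxygen reduction might be altering the polymer, but that explanation is unproven.

So make 60 minutes your default. The gel takes close to 40 minutes to show 90% of a step, and anything lasting only minutes calls for a faster membrane anyway.

Suppose you still want more points. Your shortest interval is kT/E, where k is about 0.1% per pulse, T is the run length and E is your allowance. Here, 0.1 times 1,200 minutes divided by 4 gives 30 minutes, or 40 pulses altogether.

Now test that choice, because the scaling has thin support and may change with coating, potential or pulse length. Put at least three sensors on the 30-minute schedule and three others on the hourly one. Run them for all 20 hours at fixed oxygen and temperature. Average the last 5 seconds of every pulse and fit magnitude against time. Your own k is 100 times the slope times the interval, divided by the starting magnitude. If the groups give similar values, counting pulses is justified.

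If they drift or spread too much, wait longer between readings. One correction cannot rescue sensors that are moving apart.

Keep protein out of this test, since fouling lowers the signal and could hide the gain. Assess fouling separately, with sparse pulses and a buffer control.

Finally, take air-saturated readings before and after the real experiment. An increase points to pulsing, and a decrease points to fouling.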